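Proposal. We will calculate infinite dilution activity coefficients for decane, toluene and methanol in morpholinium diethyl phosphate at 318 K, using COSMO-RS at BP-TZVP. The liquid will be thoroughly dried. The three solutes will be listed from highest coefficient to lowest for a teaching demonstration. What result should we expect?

Review. Absorbed water is the obvious worry, but the drying deals with that. More interesting is the reliance on a respectable level of theory, since refining a model's input needn't reduce its bias, probably because the fitted part limits accuracy.

In these liquids, cheap BP-SVP-AM1 can come closest for hydrocarbons, though low. BP-TZVP runs lower, and BP-TZVPD-FINE can be tenfold high for alkanes while doing best for alcohols, ketones and ethers. Reports are mixed, so anyone needing magnitudes should check all three by solute family.

That bias matters when the size of a coefficient is used. You want only the order of three very different solutes, which survives such errors. Go ahead with BP-TZVP, and expect decane highest, then toluene, then methanol.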